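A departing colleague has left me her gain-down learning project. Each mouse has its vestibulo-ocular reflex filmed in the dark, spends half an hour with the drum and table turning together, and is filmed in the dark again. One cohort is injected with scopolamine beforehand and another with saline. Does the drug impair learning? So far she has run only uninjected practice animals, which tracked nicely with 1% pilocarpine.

Her practice animals had unblocked irises. Half of mine will have a muscarinic antagonist sitting on pilocarpine's target, and their pupils are likely to stay too large for the software. Raising the concentration means fighting that antagonist at greater risk to the mouse. It makes more sense also to reduce the sympathetic pull that opens the pupil, which the alpha-2 agonist brimonidine does.

So both cohorts will receive brimonidine 0.2%/timolol 0.5% plus pilocarpine, in every session. That keeps any effect of the eye medication from masquerading as a learning deficit.

Evidence for the pairing is only experiential, and the timing is a guess until I rehearse it. I will try 1–2 μL of the mixture as I inject, follow with equal pilocarpine at minute five, wick off any surplus, and start at minute twenty. The lowest dose that holds through the second dark test wins.

I must monitor warmth and alertness, since sedation would resemble gain-down learning, and calibrate for pupil size. Scopolamine itself can roughly halve gain, so low values need not mean bad tracking.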